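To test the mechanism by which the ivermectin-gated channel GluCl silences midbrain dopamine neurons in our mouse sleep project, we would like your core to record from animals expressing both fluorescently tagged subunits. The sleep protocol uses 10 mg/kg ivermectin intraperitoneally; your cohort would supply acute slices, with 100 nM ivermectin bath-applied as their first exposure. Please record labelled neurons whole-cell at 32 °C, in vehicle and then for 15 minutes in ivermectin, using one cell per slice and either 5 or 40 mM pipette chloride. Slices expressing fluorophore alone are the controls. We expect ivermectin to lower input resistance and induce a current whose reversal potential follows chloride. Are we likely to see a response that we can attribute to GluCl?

An attributable response requires functional channels, enough ivermectin reaching them, an unactivated baseline and a way to exclude the drug's other targets.

The channel needs both subunits, and both are supplied and tagged. Fluorescence does not prove surface assembly, so responses may vary between cells, but function is what these recordings would test. Ivermectin is lipophilic and enters slices slowly. However, 100 nM is well above the low nanomolar concentrations that activate the heteromeric channel, and 15 minutes at 32 °C should allow a conductance to develop at normal patching depths.

The baseline deserves closer attention because activation reverses extremely slowly. Slices from mice recently given 10 mg/kg could arrive with their channels already open, leaving little for bath application to add. Your cohort receives its first exposure in the bath, though, and recording vehicle first with one cell per slice preserves that condition. The remaining route to early exposure is ivermectin retained by the tubing and chamber between slices.

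Ivermectin can also act on native GABA-A and glycine receptors, so chloride dependence alone would not identify GluCl. The fluorophore-only slices address this because they share those receptors, along with any drift caused by prolonged whole-cell dialysis.

The chloride comparison should be easy to resolve. Assuming about 130 mM outside, 5 and 40 mM inside predict reversal near −86 and −31 mV. Chloride transport and imperfect dendritic clamp may narrow that 55 mV gap, but are unlikely to erase it. High-chloride cells may depolarise, which is consistent with the mechanism, and input resistance should fall with either solution.

You are therefore likely to see a slowly developing conductance whose reversal follows chloride, and its excess over the fluorophore controls would be attributable to GluCl. I would proceed as planned, cleaning the chamber and cleaning or replacing exposed tubing between slices.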